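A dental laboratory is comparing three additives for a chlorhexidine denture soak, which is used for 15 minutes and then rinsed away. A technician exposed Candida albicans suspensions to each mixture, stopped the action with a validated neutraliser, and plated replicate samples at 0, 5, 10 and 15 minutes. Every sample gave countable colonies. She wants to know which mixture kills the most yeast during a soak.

A viable count equals the starting population minus deaths plus new cells. Early counts therefore mislead when survivors have time to multiply during treatment, as can happen over three days in fluconazole plus cyclosporin A. Such combinations need ranking at 72 h. Here treatment ends after 15 minutes, well short of one yeast division, so the new-cell term is negligible and the samples cover the whole exposure. She can rank as usual by log₁₀(CFU at 0 minutes) − log₁₀(CFU at 15 minutes), judging differences against the spread among replicates.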